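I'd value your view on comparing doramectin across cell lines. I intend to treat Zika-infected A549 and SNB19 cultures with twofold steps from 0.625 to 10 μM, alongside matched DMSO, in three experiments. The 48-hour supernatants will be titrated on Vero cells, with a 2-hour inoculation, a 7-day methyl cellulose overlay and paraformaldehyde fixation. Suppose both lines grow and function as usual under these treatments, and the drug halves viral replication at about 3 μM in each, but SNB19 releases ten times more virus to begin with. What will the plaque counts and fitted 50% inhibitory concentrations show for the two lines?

A plaque assay counts the infectious particles released into the supernatant, so the titre reflects both how productive the cells are and how much the drug inhibits replication. The 50% concentration, though, is measured against each line's own DMSO control, which divides out the starting yield. Could damaged cells be lowering the titre? That would matter if doramectin were toxic over this range, but you've specified that both lines grow and function normally, so the decline reflects antiviral activity.

I'd therefore expect SNB19 titres to be about ten times higher than A549 titres at every dose, assuming similar curve slopes. You'll see about ten times as many plaques at the same dilution, or similar counts one tenfold dilution further along. If the controls gave, say, a million and a hundred thousand plaque-forming units per mL, both would be a little above half those values at 2.5 μM and below half at 5 μM.

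On a log titre plot the curves will sit one log apart. Once normalized, they should overlap, with both fitted values near 3 μM.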